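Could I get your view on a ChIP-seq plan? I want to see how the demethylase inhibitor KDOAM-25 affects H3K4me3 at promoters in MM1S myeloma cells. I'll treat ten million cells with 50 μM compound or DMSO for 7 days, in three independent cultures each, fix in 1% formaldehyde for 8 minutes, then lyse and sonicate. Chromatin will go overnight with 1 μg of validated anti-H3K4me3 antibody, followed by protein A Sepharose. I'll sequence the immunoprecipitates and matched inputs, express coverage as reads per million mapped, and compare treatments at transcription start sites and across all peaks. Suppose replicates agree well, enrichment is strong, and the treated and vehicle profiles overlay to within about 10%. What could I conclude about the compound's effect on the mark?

The thing to think through is what reads per million measures. It gives each region's share of the library, so it detects changes in where the mark sits much better than changes in how much there is. If H3K4me3 rose by half at nearly every marked promoter, you could recover more DNA, but each promoter's share would barely move. Matched inputs would not restore the scale, and replicates would agree because all undergo the same cancellation.

For this to matter, the change must be broad and roughly proportional, which is quite plausible here. KDOAM-25 inhibits the KDM5 family, which removes H3K4me3 at thousands of promoters, and seven days gives ample time for accumulation. A large, constant background could provide a partial reference, but strong enrichment weakens that protection. If 1 μg of antibody is limiting, recovery could be compressed further.

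You could therefore conclude that the relative distribution of H3K4me3 is largely unchanged, but not that its abundance is unchanged or that the compound failed. A widespread increase is a likely explanation, yet these data would not distinguish it from no effect. Add a fixed number of Drosophila cells per counted MM1S cell before lysis and sonication, confirm that the antibody recognises fly H3K4me3, and scale to the fly reads, using the inputs to check the mixing ratio. A quantitative histone blot against total H3, or histone mass spectrometry, would independently test for a global rise.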